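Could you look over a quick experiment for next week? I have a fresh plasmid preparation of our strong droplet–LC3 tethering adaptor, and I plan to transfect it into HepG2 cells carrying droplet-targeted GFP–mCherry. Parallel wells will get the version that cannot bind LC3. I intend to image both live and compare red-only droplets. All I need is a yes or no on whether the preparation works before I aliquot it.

A droplet turns red-only when acid quenches its GFP, so your images will report acidification. That distinction matters when someone wants the amount delivered. Tethering in HepG2 cells lowers lysosomal acidity signals and sends triglyceride out by lysosomal exocytosis, and a red-only count is likely to fall short of true delivery. A delivery percentage would call for checking LAMP1-enclosed droplets and measuring export.

You, however, want a yes or no on a strong adaptor, and uncorrected GFP–mCherry shows strong induction clearly.

Transfect the two constructs side by side in replicate wells, and image them with identical settings. Apply one mCherry-to-GFP cutoff to every well, then compare the fractions of droplets above it. Keep your nonbinding version as the baseline, since it accounts for effects of the droplet-targeting domain itself. Label the result as the acidified fraction.

Go ahead without extra calibration. If the adaptor wells show a clear rise over that baseline, call the preparation active and aliquot it.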